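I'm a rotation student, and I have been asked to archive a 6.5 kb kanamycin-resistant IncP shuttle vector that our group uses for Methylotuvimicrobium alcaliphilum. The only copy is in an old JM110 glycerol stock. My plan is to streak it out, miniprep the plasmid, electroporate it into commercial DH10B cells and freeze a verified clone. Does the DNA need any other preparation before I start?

No, your miniprep can go straight in. The strain that a plasmid comes from deserves attention when you electroporate the methanotroph itself. There, a plasmid that works from Dam⁺ Dcm⁺ TOP10F gives empty plates from Dam⁻ Dcm⁻ E. coli, apparently through loss of methylation, and JM110 lacks both enzymes. Your recipient, however, is DH10B, a restriction-deficient cloning strain that accepts plasmid with or without Dam and Dcm marks. Remaking the DNA or comparing source hosts would gain you nothing.

Streak the stock on LB with kanamycin, grow one colony overnight and elute the miniprep in water. Add a few nanograms to thawed electrocompetent cells in a chilled cuvette, and pulse at the supplier's settings. Add SOC immediately, shake for an hour at 37 °C, and plate two dilutions on kanamycin. Check a couple of clones by digestion or whole-plasmid sequencing, given the age of the stock.

Write the new host on the tube for the next user. Go ahead with the JM110 DNA, and freeze a correct DH10B clone in 15% glycerol at −80 °C.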